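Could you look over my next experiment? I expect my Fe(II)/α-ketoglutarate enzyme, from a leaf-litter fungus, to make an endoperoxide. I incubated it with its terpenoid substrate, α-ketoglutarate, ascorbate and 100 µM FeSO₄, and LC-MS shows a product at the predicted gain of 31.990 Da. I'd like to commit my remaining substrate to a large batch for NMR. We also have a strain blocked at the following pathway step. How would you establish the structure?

A peak like yours reflects both what the enzyme releases and what happens to it afterward. Most of your added iron is unbound, and ascorbate keeps it reduced. Free Fe(II) can cleave an endoperoxide, which then rearranges without any change in mass. You could therefore spend your substrate characterizing an isomer. Before scaling up, repeat the assay with no added iron.

1. Use protein that has never met a chelator, since its copurified metal must support turnover.
2. Mix about 10 µM enzyme into 50 mM Tris-HCl, pH 7.5, with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate. Give it 2.5 hours at 30 °C, and take some early aliquots.
3. Alongside it, run one tube with 100 µM FeSO₄, one with 1 mM EDTA and one without α-ketoglutarate. Bound iron may resist EDTA, so surviving activity doesn't prove metal independence.
4. Quench with acid-free methanol. Adding EDTA at this point won't reverse any rearrangement, and shorter incubation is an untested fix.
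5. Overlay the traces at gains of 31.990 and 47.985 Da, including your blocked strain's extract. Distrust a peak that displaces another of equal mass when iron is present. If the products are the same either way, your original recipe is fine.
6. If nothing forms without supplementation, load the protein with iron and desalt it. Judge success by which product appears, even if conversion is lower.
7. Scale up the condition that preserves the strain's metabolite. The evidence for blaming free iron is limited, though chemically sensible, so treat a little product with Fe(II) and ascorbate alone and look for the isomer.
8. Record the NMR spectra, but seek chemical support because they show the O–O bond only indirectly. Hydrogenolysis over palladium on carbon should add 2.016 Da, although the diol may rearrange or you may get an intractable mixture.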